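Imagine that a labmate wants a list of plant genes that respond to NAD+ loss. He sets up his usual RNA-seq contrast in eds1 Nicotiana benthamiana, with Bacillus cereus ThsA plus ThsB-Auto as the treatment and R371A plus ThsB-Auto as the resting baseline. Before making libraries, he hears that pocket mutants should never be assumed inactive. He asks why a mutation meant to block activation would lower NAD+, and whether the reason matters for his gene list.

His baseline needs replacing. In these leaves, R371A depletes more NAD+ than unstimulated wild type without any ThsB, and it kills tissue in about five days. He would be comparing two NAD+-depleted samples, so genes responding in both could shrink in apparent effect or vanish from his list.

The likely reason is that the SLOG domain restrains the NADase as well as binding the signal, and altering its pocket loosens that restraint. Alternatively, the altered pocket may respond to a plant metabolite. His contrast suffers under either explanation.

A quiet result with purified protein would not rescue the control, because that assay would miss a plant metabolite. The test for any other pocket mutant is to express it alone beside wild type alone in his leaves, measure NAD+ at 40 hours and reject it if it depletes more.

He should make his baseline libraries from wild-type ThsA with inactive ThsB-Auto E85Q. Because unstimulated wild type itself lowers NAD+ mildly, he should also sequence catalytically dead N112A with ThsB-Auto, and compare the active pair against each.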